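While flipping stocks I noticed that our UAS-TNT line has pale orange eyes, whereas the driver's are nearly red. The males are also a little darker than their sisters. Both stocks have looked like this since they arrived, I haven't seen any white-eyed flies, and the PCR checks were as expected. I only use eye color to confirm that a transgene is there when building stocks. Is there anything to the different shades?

The different shades are normal, and nothing you describe suggests a problem with either stock. Most fly transgenes carry mini-white as their marker, and how much pigment it produces depends strongly on where the construct landed. One copy can give anything from pale yellow to nearly wild-type red, so two independent lines often look quite different. The shade doesn't tell you how well TNT or GAL4 is expressed.

Darker males are also common. Mini-white retains some of the dosage compensation behavior of the X-linked white gene, so males often make more pigment per copy, even with autosomal insertions. Eyes also darken with age, and homozygotes are usually darker than heterozygotes.

You can keep using eye color as you do now. When building stocks, remember that a single copy of the TNT insertion may be paler still, so score flies at a few days old beside a white-eyed fly of the same age and sex. The driver's near-red eyes will probably mask the orange once both transgenes are in one fly, so follow the chromosomes with balancers at that stage and confirm the finished stock with your PCR.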